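Have you ever wondered why a reaction should stop where our drawing does? Enzymologists add ferrous iron to keep certain oxygenases working, but a product containing a peroxide ring can then turn into an isomer, probably through attack by the spare iron. Its mass is right, so the wrong structure is accepted.

Chemists meet something similar when heating certain double-ring compounds with thiolate to uncover two sulfur atoms. One sulfur can depart altogether as a third ring closes, perhaps favoured by aromaticity, while the NMR pattern remains plausible. In both cases, routine conditions carry a sensitive molecule beyond its intended destination.

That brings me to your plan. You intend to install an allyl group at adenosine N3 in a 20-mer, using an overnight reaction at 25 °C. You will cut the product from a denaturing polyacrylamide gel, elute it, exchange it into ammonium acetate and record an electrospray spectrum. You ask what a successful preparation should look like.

Your molecule also has an unusual group and a journey ahead of it. The alkylated adenine is vulnerable, like the peroxide or the sulfur pair, and your gel workup supplies the exposure that iron and thiolate did. The intended peak will therefore understate your yield, and its companions may persuade you that the reaction was unselective.

The particulars belong to this base. Water probably opens its six-membered ring, and the resulting formamide loses its formyl group. With propargyl, gel purification takes essentially everything from +38 to +28 Da, with no lasting stop at +56. Allyl goes only partway, so allow for three products: intact at +40.03, hydrated at +58.04 and deformylated at +30.05 Da. I can't predict their proportions.

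Please measure unmodified RNA, a fresh crude aliquot and the purified material. If +58 and +30 grow at the expense of +40 on purification, count all three as evidence of allylation and leave your reaction conditions alone.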